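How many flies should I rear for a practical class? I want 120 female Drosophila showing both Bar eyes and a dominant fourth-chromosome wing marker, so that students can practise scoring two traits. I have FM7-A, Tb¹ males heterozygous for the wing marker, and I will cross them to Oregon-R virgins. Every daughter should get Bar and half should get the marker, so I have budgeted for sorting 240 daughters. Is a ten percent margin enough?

Probably not, because you cannot count on half. FM7-A, Tb¹ is an X;4 translocation. Bar and Tubby are on the large piece, Ts(1). The rDNA and essential X tip are attached to an unmarked fourth chromosome, Ts(4).

1. Rewrite the fathers as Ts(1)/Y; Ts(4)/marker. A daughter receiving the marker normally misses Ts(4), leaving her with one X tip and possibly poorer survival.

2. Do not try to raise the yield with homozygous fathers. Even if the marker is homozygous viable, two copies displace Ts(4), killing balancer males.

3. Calculate the marked fraction of daughters as p = tv/(tv + 1 − t). Here t is the share of Ts(1) sperm carrying the marker, and v is the relative survival of marked daughters. Guessing 0.5 for both gives one third, so you would sort 120/p = 360.

4. Run a pilot, which matters more than that estimate. The survival figure is rough and t is unmeasured. Because rDNA mediates X–Y pairing, Ts(4) might segregate away from the Y, making your flies much rarer. Score the sexes separately, then divide 120 by the lower confidence limit of p.

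5. Check the stock if time allows. Cross balancer females to males homozygous for a recessive fourth-chromosome marker, and backcross balancer daughters to those males. An intact balancer gives about half marked flies among balancer sons. The translocation gives essentially none, although marked balancer daughters appear.

6. For next term, switch to FM7c, which also carries Bar. Ts(4) can linger unseen after outcrossing, but making a viable fourth-chromosome marker homozygous clears it. If you must keep FM7-A, the free duplication Dp(1;f)1187 supplies the tip and rescues males lacking Ts(4).

Your stock still works for routine X balancing, but leave it out of class exercises on nondisjunction or bobbed.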